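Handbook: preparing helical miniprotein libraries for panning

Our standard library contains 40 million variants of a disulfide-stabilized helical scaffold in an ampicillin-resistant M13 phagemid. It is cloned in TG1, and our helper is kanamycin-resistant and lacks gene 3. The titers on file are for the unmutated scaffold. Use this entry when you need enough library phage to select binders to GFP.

1. Superinfect small parent and library cultures, because library titers can fall several logs below the parent's. If yours is good, keep superinfection. Otherwise, continue.
2. Prepare electrocompetent DH5alpha carrying helper DNA. This is the essential change: F-negative cells lack the pili through which harmful variants might reinfect producers. That mechanism is unproven, and experience across scaffolds is limited.
3. Purify library plasmids from TG1 grown without helper, so that amplification occurs without phage release.
4. Electroporate them into the prepared cells. Obtain 120 million transformants, since threefold coverage retains about 95% of equally abundant clones.
5. Let the cells recover, then grow overnight in a non-baffled flask at 32°C, which favors yield. Include 50 µg/mL ampicillin and 70 µg/mL kanamycin to maintain both plasmids.
6. Titer cleared supernatant on TG1, because infection requires pili. Expect 10^10 to 10^11 ampicillin-resistant units per mL.
7. Sequence before and after packaging, since titer cannot reveal missing clones.
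8. Recover selected phagemids in TG1 and repeat from step 3, so that production always stays in F-negative cells.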